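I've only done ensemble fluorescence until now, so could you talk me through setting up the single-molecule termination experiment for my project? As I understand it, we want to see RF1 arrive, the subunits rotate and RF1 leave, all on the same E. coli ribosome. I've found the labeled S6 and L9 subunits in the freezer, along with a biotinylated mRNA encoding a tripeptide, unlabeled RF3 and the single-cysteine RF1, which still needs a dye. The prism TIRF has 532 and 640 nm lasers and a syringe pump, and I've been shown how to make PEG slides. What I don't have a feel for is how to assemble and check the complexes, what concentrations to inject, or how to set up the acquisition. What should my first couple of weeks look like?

Spend week one validating complexes and rotation with unlabeled RF1, and week two adding labeled RF1. Check your subunits' dyes first. Assuming Cy3 and Cy5, both usual channels are taken, so I'd put Cy5.5 on RF1 if you can add a third detection channel. Otherwise, use Cy5 with alternating lasers, reading binding as an extra step under red excitation, and check for unwanted FRET to RF1.

Remove reducing agent from RF1, label with tenfold excess maleimide for two hours near pH 7, and remove free dye. Initiate 0.5 µM ribosomes with 1 µM each of mRNA, fMet-tRNA and initiation factors plus 1 mM GTP for 30 minutes at 37°C in polymix buffer. Add ternary complexes and EF-G for five minutes, pellet through sucrose, and freeze small aliquots. With radiolabeled methionine, look for at least 70% release by both labeled and unlabeled RF1. The stop codon must be UAA or UAG.

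Coat a PEG channel with 0.2 mg/mL neutravidin, rinse, and add 50 to 100 pM complex, aiming for a few hundred separated spots. A channel without neutravidin should be nearly empty. Image in oxygen scavenger with 2 mM Trolox at 100 ms per frame. Near 20°C, record for six minutes, setting the power so dyes last about five. Ribosomes that have just released a short peptide can wait roughly half a minute before rotating, even with saturating RF3, so early bleaching loses events and shortens the apparent wait. At 30°C expect about a second, so hold the temperature steady and measure your own wait in week one. Register the channels with beads daily, record the temperature, and keep traces with single-step bleaching. Expect mostly the higher-FRET, nonrotated state, with lower-FRET excursions after puromycin.

For the real experiment, record ten seconds of baseline, then inject 10 to 20 nM labeled RF1, 1 µM RF3 and 1 mM GTP with PEP and pyruvate kinase, all in imaging buffer. Much more RF1 raises the background. Look for RF1 arrival, the wait, then a FRET drop close to its departure, using faster frames if their order is unclear. Analyze first and later RF1 bindings separately, because ribosomes that rebind RF1 skip the slow step. Without RF3, RF1 should stay longer, though only about twice as long on first bindings at 20°C.

Practice injecting free dye first, which gives you the dead time and reveals focus jumps before you spend any complex.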